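A sandwich immunoassay for C1r is meant to measure how much of that protein serum contains. With certain small antibodies it reads near zero despite ample C1r, probably because partner proteins enclose the binding sites. Separating the partners with EDTA allows detection.

Likewise, some antibody fragments are seen on isolated HIV envelope subunits but never on tightly stabilised three-subunit assemblies, where adjacent subunits probably stand in the way. Assemblies that open more easily can bind them. In both cases, packing seems to decide what is seen.

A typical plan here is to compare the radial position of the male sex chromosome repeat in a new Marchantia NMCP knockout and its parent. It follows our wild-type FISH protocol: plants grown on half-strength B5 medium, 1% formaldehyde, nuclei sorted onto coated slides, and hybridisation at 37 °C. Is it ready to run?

The plan assumes that two differently organised samples stay equally open once locked in place. Crosslinked chromatin may hide the repeat from our probe as those neighbours hide antibody sites, though this is untested. Fixation adequate for the parent can leave an NMCP knockout blank even at this abundant repeat, costing us the comparison. Because we add the suspected obstacle ourselves, limit it from the outset:

1. Start both genotypes at 0.1% formaldehyde (125 µL of 16% stock in 20 mL).
2. Pilot 0.3% and 1% alongside, matching time and temperature.
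3. Check that the parent's locus remains compact and peripheral.
4. Proceed with one concentration giving intact nuclei and high, comparable detection in both.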